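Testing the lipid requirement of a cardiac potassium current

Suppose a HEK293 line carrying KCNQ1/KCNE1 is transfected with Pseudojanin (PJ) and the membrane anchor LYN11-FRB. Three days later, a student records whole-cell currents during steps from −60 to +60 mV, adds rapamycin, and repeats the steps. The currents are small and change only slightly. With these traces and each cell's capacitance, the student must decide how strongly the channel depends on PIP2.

A weak response cannot be interpreted until the starting current has been checked. Rapamycin relocates PJ, but the enzyme is always active and probably reaches membrane lipids from the cytosol. PJ alone may cost a sensitive channel about half its current, and PJ with anchor may remove nearly all of it. A before-and-after ratio misses this loss. Findings differ among laboratories, and recruitment can work well with KCNQ channels, so test each system directly.

1. Prepare channel-expressing cells with no additions, dead PJ plus anchor, PJ plus anchor, and PJ alone. Include each single-activity variant plus anchor to separate PIP2 from PI4P effects.
2. Select 10–25 cells per group by fluorescence. Retain cells with little current, since they may be the most affected.
3. Record without rapamycin at a fixed time, such as two minutes after break-in.
4. Divide end-of-pulse and peak tail currents by capacitance. At each voltage, calculate **basal inhibition = 1 − (mean test density / mean dead-control density)**. This is the decisive comparison.
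5. Compare the dead control and PJ alone with channel-only cells. Estimate the anchor's contribution by comparing PJ with and without it.
6. If baselines agree, add rapamycin and compare after/before ratios with time-matched dead controls. If they are reduced, report the deficit and attribute any rapamycin response only to the surviving current.
7. If too little remains for acute depletion, consider a voltage-sensitive phosphatase. Lower or briefer PJ expression may help, but requires a fresh baseline check.

To distinguish silent channels from absent ones, measure surface and total channel protein, with an export blocker as a positive control. A PIP2 reporter such as Tubby cannot validate the baseline, because it can remain at the membrane while current is suppressed. Finally, basal inhibition suggests low apparent PIP2 affinity, but measures neither affinity nor lipid concentration.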